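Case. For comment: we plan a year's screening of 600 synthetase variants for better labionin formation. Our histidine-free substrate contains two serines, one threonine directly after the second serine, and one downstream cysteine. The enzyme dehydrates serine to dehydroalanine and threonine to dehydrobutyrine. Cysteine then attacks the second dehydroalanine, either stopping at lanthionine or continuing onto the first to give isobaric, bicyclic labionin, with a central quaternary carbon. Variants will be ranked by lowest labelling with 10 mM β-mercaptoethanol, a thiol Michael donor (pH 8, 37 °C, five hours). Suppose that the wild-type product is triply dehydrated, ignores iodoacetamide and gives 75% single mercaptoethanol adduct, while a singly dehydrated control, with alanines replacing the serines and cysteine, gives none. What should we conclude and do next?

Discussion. The intended reading is that lanthionine retains one reactive dehydroalanine, whereas labionin retains only a sluggish dehydrobutyrine. Wild type would then make about 75% lanthionine, leaving ample room for improvement. That depends on where the mercaptoethanol lands.

A mixed disulfide is unlikely because the iodoacetamide result indicates no free cysteine. Incomplete dehydration is excluded by the mass. Cyclization onto dehydrobutyrine would leave two dehydroalanines and should favour double adducts, which were not reported.

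Addition to dehydrobutyrine appears to be excluded by the control. However, that peptide lacks the serines and cysteine, so it is linear. In the real product, the threonine position lies between the second serine and the cysteine, inside the ring. In labionin it also adjoins the quaternary carbon joining both rings. As a matter of general chemistry, dehydrobutyrine reacts slowly partly because its methyl group and backbone nitrogen donate electron density to the alkene. A crowded bicycle could twist the nitrogen out of conjugation, or create strain that addition relieves. Crowding could instead shield the alkene, but the linear control tests neither effect.

Both products could therefore give a single adduct, lanthionine on dehydroalanine and labionin on dehydrobutyrine. The absence of double adducts does not separate them if activation requires the bicycle. Wild type might already make mostly labionin, and selecting low labelling could then select against it. This is a risk rather than a finding, but it could reverse a year's rankings.

The defensible conclusion is that the product is cyclized and its labionin fraction is unknown. The screen should wait while one wild-type reaction is scaled up, its labelled and unlabelled fractions are separated, and NMR establishes the adduct position and ring connectivity in each. Fragmentation alone may be ambiguous within the rings. Screening by labelling should proceed only if labionin proves unlabelled, scoring only triply dehydrated product so that poor dehydration cannot win. If labionin carries the adduct, ranking should use chromatographic separation of the assigned isomers.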